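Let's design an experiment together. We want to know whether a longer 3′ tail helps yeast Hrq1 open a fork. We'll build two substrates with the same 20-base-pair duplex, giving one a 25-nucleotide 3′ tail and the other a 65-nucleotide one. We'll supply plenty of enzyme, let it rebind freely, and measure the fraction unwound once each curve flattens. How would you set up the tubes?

Most of you would bind the protein to the DNA and then add ATP. Do that, and you'll underestimate Hrq1 on both forks. With either tail, it unwinds more when it sees ATP first, and on a short fork the difference is around twofold. You could end up explaining why a tail makes a poor substrate when much of the shortfall came from your order of pipetting.

So we need four reactions: two tails, each in two orders, all from one enzyme prep. For ATP first, warm Hrq1 with ATP and MgCl2 for five minutes at 37 °C and start with fork. For DNA first, swap the fork and the ATP, keeping the warming identical. Everything ends up at 100 nM Hrq1, 2 mM ATP, 10 mM MgCl2 and 2 nM fork.

Is ATP switching the enzyme on? Perhaps, though it might simply protect it while it's warm. We can choose our protocol without knowing. Once our pairs confirm the gain, we'll compare the tails using their ATP-first plateaus, and we'll put that order in the figure legend.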